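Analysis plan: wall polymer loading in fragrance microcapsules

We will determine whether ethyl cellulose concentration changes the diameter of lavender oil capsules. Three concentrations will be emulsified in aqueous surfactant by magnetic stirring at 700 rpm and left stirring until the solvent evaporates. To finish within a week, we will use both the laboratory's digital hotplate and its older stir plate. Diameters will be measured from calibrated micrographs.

Stirrer identity will be an experimental factor. Each concentration will be prepared in three independent batches on each instrument, giving 18 batches. Assigning a concentration to its own plate would be simpler, but models set to equal rpm can differ by roughly a third in the diameter they produce, enough to create or conceal a trend.

Vessel, bar and addition method will be fixed. The middle concentration will serve as the reference, to be repeated after any hardware change. We will measure at least 200 capsules per batch and fit the following model to the batch means:

log(mean diameter) = concentration + stirrer + concentration × stirrer

A general concentration effect will be claimed only if it appears within both instruments. Where its magnitude differs, we will report two estimates. The stirrer term will be retained even if replicates agree closely or a 1/rpm calculation suggests that speed error could explain little, since neither tests the agitation delivered.

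Evidence for this bias is sparse and may not carry over to ethyl cellulose, so we will estimate its direction and size from our own batches.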